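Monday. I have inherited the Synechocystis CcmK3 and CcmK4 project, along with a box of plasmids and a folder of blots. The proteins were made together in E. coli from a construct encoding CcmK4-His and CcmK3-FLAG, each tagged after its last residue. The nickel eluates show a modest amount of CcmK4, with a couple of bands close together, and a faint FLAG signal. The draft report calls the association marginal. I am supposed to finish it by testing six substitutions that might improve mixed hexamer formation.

A FLAG band in these eluates arises only when the partner associates with a bait that stays soluble, keeps its His tag and reaches the resin. A faint band can therefore reflect the construct as much as the interface. Here I have good reason to suspect the construct. CcmK4 tagged at its C-terminus runs as several bands, probably through proteolysis, and less is recovered when CcmK3 is co-expressed. Having both tags at the same end can lower the signal further. I cannot call the association marginal yet.

My new parent will be CcmK4 with N-terminal His, paired with CcmK3 with C-terminal FLAG. Exchanging the two tags at those termini should also show association, but with a poorer yield.

Because the support for this choice is qualitative, with no established fold difference or mechanism, I will verify it before making substitutions.

1. I will express each subunit by itself, tagged at each end in turn, and record solubility and extra bands. Insoluble CcmK3 stays in, since CcmK4 rescues it.
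2. I will run the four terminal pairings together, including the inherited one. Each gene gets its own T7 promoter and terminator, and cultures at 37°C get 0.2 mM IPTG for three to four hours.
3. I will put a His-CcmK4 plus FLAG-tagged CcmK4 sample on the same blot as my benchmark for efficient mixing.
4. I will confirm bait in every eluate, then keep the pairing with the best intact bait and partner signal.

Success should look like a stained gel dominated by CcmK4 and a distinct FLAG band below the benchmark. I need not see a doublet, as the monomer masses are close. Native mass spectrometry, with isolation and dissociation of the hexamer, can confirm that the subunits share a ring. The report must leave open whether those rings enter native shells.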